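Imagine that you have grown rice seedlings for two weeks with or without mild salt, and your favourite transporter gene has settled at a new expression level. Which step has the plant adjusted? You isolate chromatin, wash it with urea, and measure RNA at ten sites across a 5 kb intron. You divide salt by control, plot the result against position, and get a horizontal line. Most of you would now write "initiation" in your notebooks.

But why should splicing have tilted that line? Nascent RNA is most abundant at the 5' end, so shortening the wait for splicing removes proportionally more signal at the 3' end. Now let excised lariats stick to chromatin and decay slowly, 5' end first. Their remains fill in the gradient, and faster splicing leaves your line horizontal. That is unlikely in typical long mammalian introns, and the plant evidence is thin, so check your own gene.

Tile total RNA too, and look first at the control, calibrated across amplicons. Does it run downhill? Then degradation is faster than elongation, and a salt/control total RNA ratio climbing toward the 3' end means slower splicing. Does it run uphill? Then that same climb suggests faster splicing, provided lariat decay is unchanged.

Next, fit both ratio profiles together. The signal at position x is initiation rate times the sum of three times: (L − x)/v to finish an intron of length L at speed v, 1/ks to splice it, and fx/kd for degradation arriving at speed kd. The retained fraction f is one in total RNA. For chromatin, fit a single value across treatments, and constrain v with separate polymerase data.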